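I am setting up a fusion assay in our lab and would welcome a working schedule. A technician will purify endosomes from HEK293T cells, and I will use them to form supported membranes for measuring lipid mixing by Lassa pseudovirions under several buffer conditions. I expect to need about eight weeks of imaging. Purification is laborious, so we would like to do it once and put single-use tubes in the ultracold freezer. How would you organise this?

Budget for at least four purifications, because that freezer stock would be wasted. Once endosomes have been at −80 °C, the membranes made from them are malformed and do not support fusion. Particles still attach in normal numbers, so a binding test would pass them. The reason for the damage has yet to be worked out.

Tell your technician before the first purification that the tubes belong at 4 °C. Date each batch and make membranes from it for no more than fourteen days. Fusion activity will fall by about a quarter in that time, so record enough docked particles to allow for fewer events late in the batch.

Begin every imaging day by looking for a smooth membrane and measuring what fraction of docked particles fuse in your standard acidic buffer. Compare each test buffer with that day's control from the same batch. This keeps ageing from looking like a buffer effect, and you should not apply a fixed storage correction. Put a new purification in the calendar every second week.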